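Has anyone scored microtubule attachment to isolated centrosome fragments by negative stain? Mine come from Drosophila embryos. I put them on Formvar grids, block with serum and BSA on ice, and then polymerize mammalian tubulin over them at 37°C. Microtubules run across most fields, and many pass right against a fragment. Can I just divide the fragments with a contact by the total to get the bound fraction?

That ratio could overstate binding. Formvar that was blocked only while cold can hang on to microtubules at 37°C, and those will cross some fragments by luck.

Make new grids with an extra block at the reaction temperature. After your cold steps, rinse, then incubate for 15 minutes at 37°C on 10% goat serum. Include protease inhibitors at 1:100 in both serum steps. Rinse quickly and proceed to tubulin. Warming possibly opens up new adhesive sites, so a prewarm without blocking protein would miss the point.

This practice comes from mostly qualitative work in one other assay, so verify it for yours. Leave out the fragments and tally microtubules per random field after no block, cold blocking, and cold plus warm blocking. You want abundant polymer in the first case and next to none in the last. Increase the warm blocking time and retest if necessary.

Finally, report your ratio beside that for fragment-sized latex beads blocked identically. An excess supports association, but even with centrosomal material it does not tell you whether the microtubules were nucleated or captured.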